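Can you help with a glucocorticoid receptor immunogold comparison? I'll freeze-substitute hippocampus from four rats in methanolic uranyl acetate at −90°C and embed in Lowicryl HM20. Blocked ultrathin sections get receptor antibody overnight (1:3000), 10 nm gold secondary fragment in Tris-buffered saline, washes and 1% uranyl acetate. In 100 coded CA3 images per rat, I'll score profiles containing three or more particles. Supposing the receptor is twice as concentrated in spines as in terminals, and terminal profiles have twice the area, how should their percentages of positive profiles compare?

The percentages of positive profiles should be about the same in spines and terminals.

Post-embedding immunogold labels epitopes exposed at the section surface, so the expected number of particles on a profile is proportional to receptor concentration multiplied by profile area. Spines have twice the concentration and half the area, which gives them the same mean count as terminals. With similar labelling efficiency and a similar relative spread of profile sizes, the same fraction will reach three particles. For illustration, if counts are roughly Poisson, a mean of one particle makes about 8% of each type positive, and a mean of two makes about 32% positive.

Nonspecific gold could in principle favour terminals, because their larger area collects more stray particles. It would have to make up a substantial share of the labelling to matter, and that is unlikely with blocked, washed sections and a dilute primary. As a rough example, a background of one particle per square micrometre would add 0.1 particle to a 0.1 μm² spine and 0.2 to a terminal twice that size. On its own, this would take only about one terminal in a thousand over your threshold. Added to a specific mean of two, it would give about 35% positive spines and 38% positive terminals, a gap likely to be lost in the variation among four rats.

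Similar percentages are therefore just what a twofold enrichment in spines predicts here, because your score reflects the amount of receptor per profile. To show the concentration difference, measure profile areas in the same coded images and calculate particles per square micrometre for each compartment, including profiles with zero, one or two particles. Summarised by rat, that density should be about twice as high in spines.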